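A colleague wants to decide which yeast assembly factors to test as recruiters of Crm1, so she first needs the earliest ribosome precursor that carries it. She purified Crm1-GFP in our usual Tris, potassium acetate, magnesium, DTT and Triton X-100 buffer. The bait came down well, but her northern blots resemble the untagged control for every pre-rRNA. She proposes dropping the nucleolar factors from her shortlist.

The shortlist should stay intact, because her pulldown also missed Crm1's known cargoes, pre-40S and pre-60S. That buffer suits assembly factors but can lose every Crm1 association with pre-ribosomes, including nucleolar 35S.

She should switch to 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease and RNase inhibitors. Added Ran is unnecessary, and changing only the detergent may not suffice.

She should mix 500 µl with 250 µl of cleared extract (15 A260 units), at 0.2% NP-40 final, and bind to 25 µl of anti-GFP beads for two hours at 4°C. After four washes in this buffer with 0.2% NP-40, one fifth goes to a bait blot and the rest to RNA extraction.

Expect 35S, 27S and 20S above the untagged control. Pwp2, processed alongside, should recover 35S and 23S without later species. Support for the recipe is limited and qualitative, so she should try both buffers on one divided extract before choosing candidates.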